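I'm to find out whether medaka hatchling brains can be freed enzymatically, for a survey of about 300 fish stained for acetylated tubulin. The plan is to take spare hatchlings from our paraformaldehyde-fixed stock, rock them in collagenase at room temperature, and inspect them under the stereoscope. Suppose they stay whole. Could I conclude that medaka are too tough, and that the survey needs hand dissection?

I would be testing how readily a tissue comes apart, using material already treated to hold it together. Whenever preservation comes before digestion, the outcome reflects both treatments. Tying proteins to their neighbours probably makes connective tissue more resistant, whereas merely precipitating them probably leaves it easier to attack.

My stock is cross-linked, so the test may be biased towards failure. I could blame the species for something the fixative did, and commit us to about 25 hours of dissection, at five minutes a fish. Whole hatchlings would tell me only that this preparation resists this digestion.

A fair test borrows the zebrafish method. Those larvae, fixed in 2% trichloroacetic acid (TCA) and briefly digested, fall apart on swirling and release intact brains. I can only suspect that medaka will too.

I'll fix fresh, anesthetized hatchlings overnight at 4°C in 2% TCA in PBS with 1% Triton X-100, and wash them. Portions will get 10, 15 or 20 minutes in 1 mg/mL collagenase in PBS, stopping sooner if they start to break up. After washing and gentle swirling, I'll count intact brains per starting fish. Since TCA blurs bright-field detail, I'll judge preservation from the tubulin stain, which should show continuous tracts and commissures before I commit the survey.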